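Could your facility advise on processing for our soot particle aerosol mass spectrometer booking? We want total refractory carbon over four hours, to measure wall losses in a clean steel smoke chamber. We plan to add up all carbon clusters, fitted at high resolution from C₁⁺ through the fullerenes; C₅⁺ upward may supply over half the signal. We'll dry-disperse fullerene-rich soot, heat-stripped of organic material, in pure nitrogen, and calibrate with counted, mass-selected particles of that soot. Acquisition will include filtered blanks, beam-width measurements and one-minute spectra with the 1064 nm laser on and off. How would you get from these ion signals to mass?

Adding the clusters treats a C₁⁺ ion and a C₆₀⁺ ion as equivalent, although they differ in carbon content, transmission, detection and possibly how they were ionised. With over half your signal potentially above C₄⁺, borrowing a sensitivity from a conventional black carbon standard could give a substantial bias. Your calibrant, however, is the very soot you will measure. Those differences are absorbed into its measured response per unit mass, provided the cluster pattern stays similar, so you need neither individual cluster efficiencies nor an added weighting by carbon number.

There is little to change that pattern chemically. Stripped soot in nitrogen and clean steel should acquire no appreciable coating or oxidation, and there is little organic material to contribute to the small carbon ions. Coagulation and size-dependent deposition may change particle size and shape, and hence overlap with the laser, but your beam-width measurements already cover that risk.

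The carbon does differ in volatility, which affects the subtraction you choose. If the heated tungsten vaporiser is fitted, some molecular fullerenes can evaporate from it with the laser off. That signal belongs to your soot, so it should not be removed as organic background. Use the filtered, laser-on blanks as your zero and keep the laser-off spectra as a diagnostic.

We would fit the full cluster series, including its isotopic peaks, apply the usual time-of-flight duty-cycle correction, subtract the blank and sum the ion rates, identically for calibration and chamber data. Calculate calibration mass concentration as number concentration times particle mass, with the usual accounting for multiple charging, and take the slope of summed signal against it. Dividing each chamber signal by that slope, at the same flow and laser settings, gives refractory carbon concentration, adjusted for any measured change in beam overlap. Its decay, less any dilution from replacing sampled gas, gives your wall loss. Your planned acquisition supports that calculation as it stands.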